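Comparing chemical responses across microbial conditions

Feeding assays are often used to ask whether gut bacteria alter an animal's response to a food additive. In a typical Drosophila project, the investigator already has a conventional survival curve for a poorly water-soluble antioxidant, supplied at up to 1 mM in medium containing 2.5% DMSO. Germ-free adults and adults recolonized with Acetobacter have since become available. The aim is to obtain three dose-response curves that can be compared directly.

Design the whole comparison around 0.25% DMSO or less, and repeat the conventional curve at that concentration. Retaining 2.5% seems consistent, but it can be lethal to germ-free adults while leaving conventional ones alive. The excess deaths then resemble a loss of microbial detoxification. A solvent-free control detects this artifact but cannot restore the curve.

Divide each dose by the solvent volume fraction to obtain its stock concentration. Thus 1 mM at 0.25% requires a 400 mM stock, used at 250 µL per 100 mL. If this will not dissolve before filtration, reduce the dose, disperse the compound directly in food, or validate a different vehicle.

Support for 0.25% is limited to one strain. Check it beforehand against solvent-free medium in germ-free flies of each sex, using the intended diet and preferably the full duration.

In the main experiment, all three conditions need both controls, since recolonization does not ensure tolerance. Any survival deficit on vehicle calls for repeating with less solvent. Once the controls agree, express each curve relative to its own vehicle and compare the effects.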